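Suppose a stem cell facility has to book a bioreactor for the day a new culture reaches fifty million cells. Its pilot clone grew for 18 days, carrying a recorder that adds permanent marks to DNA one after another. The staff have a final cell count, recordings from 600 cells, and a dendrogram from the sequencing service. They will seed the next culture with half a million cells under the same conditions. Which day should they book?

These recordings arise because daughters inherit their mother's marks and append their own. An ancestor can therefore hold only the leading marks common to all its descendants. A cell misplaced by clustering makes its ancestors look barely edited, and hence early. That may be why re-dating a frozen dendrogram with an editing model can more than double inferred growth.

Now, a hundredfold expansion takes ln(100)/r days, where r is birth rate minus death rate. Double r, and you book for a day when only five million cells are ready.

So infer branching and dates jointly, using SciPhy with the origin at 18 days. If you cannot afford that, build UPGMA from order-aware distances, stretch it uniformly to 18 days, and fit a birth-death-sampling model with those dates fixed. That interval will omit tree uncertainty. Estimate the sampling fraction too, because imposing the counted one can shift r.

Support for this ranking is limited, so compare exp(18r) with the pilot count and ln(2)/r with the line's usual doubling time. Then convert both ends of the interval for r into a booking window.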